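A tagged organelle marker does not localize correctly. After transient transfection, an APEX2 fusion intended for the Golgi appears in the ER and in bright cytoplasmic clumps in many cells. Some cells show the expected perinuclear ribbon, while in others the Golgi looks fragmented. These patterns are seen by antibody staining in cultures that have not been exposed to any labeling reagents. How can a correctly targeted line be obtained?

Make a stable line with much lower expression. Transient overexpression commonly backs Golgi proteins up into the ER, produces aggregates and fragments the ribbon, and the correctly stained cells suggest that the fusion can target properly. To check, compare brightness with localization in the existing images, or transfect five- to tenfold less plasmid. The dim cells should look best.

Transduce with lentivirus at an MOI of about 0.3 or less, using a modest promoter such as PGK or UbC, or a doxycycline-inducible one. Select, then sort for dim cells if there is a fluorescent tag, or screen a dozen or so clones by staining. Keep two or three in which the fusion overlaps GM130 or TGN46, as appropriate, and the ribbon resembles that of parental cells. Judge interphase cells, since the Golgi normally fragments in mitosis.

If even dim cells show ER staining, redesign the fusion. Move APEX2 away from the targeting region, add a flexible linker of 10 to 15 residues, or try another anchor, checking that the enzyme still faces the intended side of the membrane. Any fluorescent tag should be monomeric. Endogenous tagging is the fallback.

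Before banking the line, perform a labeling reaction and stain with fluorescent streptavidin. Barely detectable APEX2 often labels well, so choose the lowest expresser that gives clear signal over a no-peroxide control.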